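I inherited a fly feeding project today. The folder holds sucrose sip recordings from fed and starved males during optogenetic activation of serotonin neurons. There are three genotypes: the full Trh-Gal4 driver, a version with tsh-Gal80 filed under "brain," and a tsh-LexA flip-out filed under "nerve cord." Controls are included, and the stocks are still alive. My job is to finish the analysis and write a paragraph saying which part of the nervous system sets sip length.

The "nerve cord" flies are a Trh/tsh flip-out, which can keep a few brain neurons in the lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) clusters. Those SEL cells look like known sugar-responsive neurons. The match is only positional, but these flies were eating sucrose, so I cannot dismiss it.

I'll stain several flies of that exact genotype for serotonin and the effector's tag, then count cells in both clusters. Meanwhile I'll assume they are included, which means my "brain" and "cord" groups may overlap.

I can still compare sip durations and intervals against controls within each hunger state. Opposite effects between genotypes would tempt me to credit the cord, but a small brain subset could oppose the larger population too.

If the starved flip-out flies take longer sips, my paragraph will attribute that to cord, SEL and PLP neurons together. A selective SEL driver would test one candidate. Before naming the cord alone, I need to eliminate the brain expression, confirm its absence and see the effect persist.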